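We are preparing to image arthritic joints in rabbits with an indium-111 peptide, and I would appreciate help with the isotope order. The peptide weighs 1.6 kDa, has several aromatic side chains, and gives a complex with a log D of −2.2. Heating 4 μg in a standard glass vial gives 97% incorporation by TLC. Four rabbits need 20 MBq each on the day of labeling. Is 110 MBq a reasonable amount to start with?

That could leave you with one dose. Aromatic patches can bind glass even on a hydrophilic complex, and TLC misses whatever is on the wall. Until you measure recovery, assume less than one fifth. This is a cautious budget based on limited evidence.

Use silanized vials and try 4, 15 and 30 μg under your usual conditions, alongside an untreated vial. Count the removed liquid and each drained vial, then divide decay-corrected liquid activity by starting activity to get recovery. Silanization may still leave losses. Order at least 80 MBq / (recovery × purity × decay factor).

Extra peptide need not weaken the images, because uptake can peak at intermediate molar activity. That cannot be assumed for joints, so check biodistribution across a range and record the mass injected per rabbit. Divide MBq by nmol to get GBq/μmol; 15 μg of your peptide is 9.4 nmol. If that comes out too low, raise the activity and use part of the batch. Confirm the chosen formulation at full scale.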